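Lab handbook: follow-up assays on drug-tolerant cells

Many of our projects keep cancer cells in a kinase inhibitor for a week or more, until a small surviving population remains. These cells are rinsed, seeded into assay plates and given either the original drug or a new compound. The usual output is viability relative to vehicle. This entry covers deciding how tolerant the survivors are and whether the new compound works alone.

1. **Verify target activity in the vehicle wells.** Rinsing may leave the kinase inhibited, which can inflate apparent tolerance or conceal a combination. Blot phosphorylated and total target at dosing, at readout and on days 0, 1, 3, 7 and 15 after your actual wash. This precaution rests on limited evidence, so check each inhibitor.
2. **Scale the result against references.** Using phospho/total ratios, recovery equals (rinsed − on-drug)/(parental − on-drug). Avoid ERK or AKT readouts, which other receptors can restore.
3. **Assay four populations.** Use parental, on-drug, freshly rinsed and just-recovered cells. Waiting longer risks losing tolerance.
4. **Count cells at time zero.** Report change from that count too, because both normalisation and growth-rate correction depend on the vehicle wells.
5. **Pilot the duration on parental cells.** Short assays can miss slow responses. Corroborate tolerance with caspase activity normalised to viability.
6. **After recovery, test the new compound with and without the inhibitor.** Retest tolerance as well, since losing both tolerance and sensitivity is inconclusive.
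7. **Match the claim to the blot.** "Without concurrent target inhibition" requires demonstrated activity. Otherwise, state the time since washout and that suppression may remain.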